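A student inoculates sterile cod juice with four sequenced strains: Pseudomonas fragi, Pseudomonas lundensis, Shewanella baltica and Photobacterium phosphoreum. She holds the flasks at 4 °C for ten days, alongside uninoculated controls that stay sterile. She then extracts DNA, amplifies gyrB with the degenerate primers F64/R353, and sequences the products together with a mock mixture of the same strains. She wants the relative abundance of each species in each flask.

Question 1. What is the usual way to analyse these reads, and when is it flawed?

Answer: One normally counts the reads assigned to the single-copy gene gyrB and discards everything else. This fails in communities rich in Firmicutes, where the same primers also amplify the paralogue parE. In groups such as Carnobacterium and Leuconostoc, parE supplies about 60–95% of the reads, so removing it undercounts them severalfold. For those communities, each species' gyrB and parE reads should be summed and divided by the sample total for both genes.

Question 2. Does that flaw affect her flasks?

Answer: It does not. The juice was sterile, and all four strains are Proteobacteria, which yield only gyrB with these primers. Their genomes contain parE, but it contributes no reads, so there is nothing to pool. Ordinary gyrB counting is right.

Question 3. What steps should she follow?

Answer: She should proceed in the standard way.

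1. She extracts gyrB from the four genomes, trims each sequence to the amplicon, and labels it by species.
2. She filters and denoises the reads and removes chimeras.
3. She assigns the variants to her references, choosing a cutoff that separates the closest species, here the two Pseudomonas strains.
4. She calculates each abundance as the species' gyrB reads divided by all gyrB reads in that flask.
5. She processes the mock mixture identically and compares it with its known composition, because extraction and amplification can still favour some species.
6. She checks a few flasks by species-specific qPCR. To do so, she multiplies each proportion by the total bacterial load, regresses it against the qPCR estimate on log scales, and inspects the residuals by species.

She can then report the gyrB proportions as semiquantitative estimates of each flask's composition.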